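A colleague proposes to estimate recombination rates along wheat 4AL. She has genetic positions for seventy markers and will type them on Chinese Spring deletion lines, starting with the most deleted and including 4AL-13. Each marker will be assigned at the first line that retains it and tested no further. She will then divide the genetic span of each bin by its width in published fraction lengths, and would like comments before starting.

The stopping rule needs to change. Line 4AL-13 retains sequence from near the tip, so distal markers can enter an inner bin and inflate its genetic span. Published fraction lengths also misorder several distal breakpoints, making those bin widths misleading.

She should type every marker across the series, with euploid, nulli-4A and arm-specific controls, and derive the breakpoint order from the patterns. A proximal call must have support from all the lines broken farther out. Markers whose presence in one line conflicts with every workable order belong in a separate bin, placed by the other lines and compared with her genetic map.

Is that sure to work? She can rely on the logic: true terminal deletions nest, so repeatable absence from a less deleted line makes a proximal call unsafe. It will not fully locate the retained piece, and genetic maps themselves disagree near the tips. She should adopt the full-panel scoring and calculate rates for intervals whose boundaries and marker assignments hold up.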